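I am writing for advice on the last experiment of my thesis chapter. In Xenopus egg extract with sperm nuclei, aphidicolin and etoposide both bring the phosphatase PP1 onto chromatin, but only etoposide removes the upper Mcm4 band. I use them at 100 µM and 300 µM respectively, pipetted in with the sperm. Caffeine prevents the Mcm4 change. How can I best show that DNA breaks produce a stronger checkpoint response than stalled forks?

This pattern can arise without any difference in checkpoint strength. Both drugs recruit PP1, but Cdc7 normally rephosphorylates Mcm4 fast enough to hide its action. Etoposide given with sperm also traps topoisomerase II on decondensing chromatin, leaving small nuclei with less Cdc7 independently of the checkpoint. Losing the upper band probably takes both effects, so removing one with caffeine is enough to restore it.

1. Most importantly, move etoposide to about 30 minutes after sperm. Confirm that nuclei have formed, and dose promptly, since replication starts soon afterwards.
2. Because laboratories disagree on these effects, test your own extract with additions at 0, 15 and 30 minutes, each with and without 5 mM caffeine.
3. Collect chromatin 40, 60 and 90 minutes after sperm. Record nuclear size, and probe for topoisomerase II, Cdc7, PP1 and Mcm4.
4. Split the Mcm4 band into equal halves and calculate 100 × upper signal / total signal.
5. Confirm independently that late etoposide activates the checkpoint.

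If late etoposide resembles aphidicolin, your original contrast cannot support a claim about checkpoint strength.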